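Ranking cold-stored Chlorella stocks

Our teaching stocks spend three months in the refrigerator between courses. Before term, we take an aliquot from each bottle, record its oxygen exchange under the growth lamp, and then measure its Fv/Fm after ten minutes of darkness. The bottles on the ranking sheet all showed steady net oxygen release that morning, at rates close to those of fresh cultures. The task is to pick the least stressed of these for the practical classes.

These readings come from a weak measuring beam, which gives minimum fluorescence (Fo), and a saturating flash, which gives maximum fluorescence (Fm). After long storage, leftover photosystem II can produce a healthy-looking ratio without measurable electron transport. A rapid light curve is therefore needed when that ratio is the only evidence of activity. Here, the same aliquots have just released oxygen steadily, which requires sustained electron flow through photosystem II. Use Fv/Fm as an ordinary stress indicator.

1. Subtract the signal of filtered medium from Fo and Fm, because background fluorescence lowers the ratio.
2. Calculate (Fm − Fo)/Fm and average any repeat readings within each bottle, since the bottle is what you are choosing.
3. Compare the values with those of fresh Chlorella measured at the same settings, because the unstressed value depends on the strain and instrument.
4. Select the bottles with the highest values, as these show the least photosystem II stress. Treat differences smaller than the scatter between repeats as ties, and issue the chosen stocks to the class.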